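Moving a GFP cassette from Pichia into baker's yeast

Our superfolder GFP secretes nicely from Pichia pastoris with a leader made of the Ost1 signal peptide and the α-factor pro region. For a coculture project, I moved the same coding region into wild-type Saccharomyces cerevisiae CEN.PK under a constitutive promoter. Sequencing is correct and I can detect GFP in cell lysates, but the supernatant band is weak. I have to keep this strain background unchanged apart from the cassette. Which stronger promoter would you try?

Shorten the leader to Ost1 alone before changing the promoter. Remove the pro region along with the Kex2 site and spacer, and make sure the new junction still permits signal peptidase cleavage.

What superfolder GFP mostly gains from the pro region is help crossing into the endoplasmic reticulum when a signal peptide acts after translation. Ost1 acts during translation, so that benefit disappears. The hybrid still accelerates export to the Golgi, and it performs well in Pichia, where very little GFP ends up in vacuoles. In wild-type S. cerevisiae, the sorting receptor Vps10 routes GFP to the vacuole and takes a larger share from the hybrid. A stronger promoter would leave that route open.

Not every lab finds the same ranking, so blot cells and medium from single-copy integrants of the old and new designs, checking band size too. Repeat this if you later push expression very high, when the pro region might help. For other proteins, including fluorescent ones, compare yield and processing with both designs and the complete α-factor leader.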